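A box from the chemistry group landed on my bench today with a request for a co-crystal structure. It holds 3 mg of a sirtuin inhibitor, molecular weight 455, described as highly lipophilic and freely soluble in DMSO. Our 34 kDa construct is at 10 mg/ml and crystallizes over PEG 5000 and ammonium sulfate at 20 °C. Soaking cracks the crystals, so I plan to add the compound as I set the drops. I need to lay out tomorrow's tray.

What matters most is whether this compound stays dissolved in the drop. I'll be asking salty PEG solution to hold almost millimolar inhibitor, and the roughly 9% DMSO remaining won't help much. It could precipitate so heavily that nothing grows. I therefore won't commit all the powder to DMSO.

My other stock will use 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. For a milliliter, I need 250 µl Cremophor, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris and 100 µl water. The likely benefit is that micelles take up the compound after dilution. That explanation is unproven, and the recipe is only a lightly tested starting point.

For 10 mM, the volume per milligram is 100,000/455, or about 220 µl. I'll weigh out two 1 mg portions and dissolve one in each solvent.

I'll pipette 1 µl sirtuin, 1 µl reservoir and finally 0.2 µl stock, then seal over our usual condition at 20 °C. Multiplying by 0.2/2.2 gives about 0.9 mM inhibitor, with 2.3% Cremophor, 2.2% ethanol and 3.6% PEG 400 in the surfactant drops. Protein starts near 0.13 mM, so I have roughly a sevenfold excess on paper, though micelles may reduce what is free.

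Each solvent gets three rows: complete drops, drops with buffer replacing protein, and drops with plain solvent replacing stock. Precipitate in the second row would point to insoluble compound. In the third, it would suggest that the sirtuin handles the vehicle or reservoir badly.

If DMSO delivers bound crystals, I'll stay with it. If it precipitates heavily, I'll pursue the Cremophor stock before lowering the concentration and risking occupancy. Either way, I want an omit map showing the inhibitor before I report success.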